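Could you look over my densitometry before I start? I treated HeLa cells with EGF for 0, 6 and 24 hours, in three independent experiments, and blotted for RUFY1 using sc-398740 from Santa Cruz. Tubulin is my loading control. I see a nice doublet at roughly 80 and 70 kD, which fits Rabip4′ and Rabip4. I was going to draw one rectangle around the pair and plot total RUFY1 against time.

Shrink that rectangle so that it holds the upper band alone. Rabip4 does run near 70 kD, but the band this antibody shows there in HeLa persists when RUFY1 is depleted. Treat it as cross-reactivity. If it were steady and supplied half your starting signal, a real threefold rise would read as twofold.

1. Draw the 80 kD box and a nearby background box, with neither touching the lower band. Rerun the gel for longer if you cannot separate the pair.
2. On an image with bright bands, compute area × (band mean − background mean).
3. Divide by tubulin measured the same way, then by the mean zero-hour ratio on that membrane.
4. Plot the result as long-isoform RUFY1. That form predominates in HeLa, but a total would need an antibody validated for both.

Support for this assignment is thin, and a little Rabip4 could be hidden under the lower band. Test your own vial on cells given siRNA against all isoforms, where the signal in your box should drop steeply.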